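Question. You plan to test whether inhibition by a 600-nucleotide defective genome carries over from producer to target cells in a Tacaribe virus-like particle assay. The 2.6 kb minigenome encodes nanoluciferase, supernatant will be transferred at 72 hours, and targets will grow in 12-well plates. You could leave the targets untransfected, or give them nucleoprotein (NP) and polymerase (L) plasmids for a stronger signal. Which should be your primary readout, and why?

Model answer. The second option amplifies the outcome by which a loss will be judged. When a fraction of normal activity is enough for a full response, much of that activity can disappear unnoticed. Platelets illustrate this: mildly inhibiting their myosin motors sharply weakens their pull while their shape barely changes, probably because building that shape takes little myosin activity.

Here luminescence corresponds to shape. With abundant NP and L, targets glow almost normally even though the defective genome has reduced minigenome packaging. Extra machinery probably relieves competition between the genomes, and amplification to a plateau may contribute. We would wrongly conclude that inhibition ends in the producers.

Untransfected targets should therefore be primary, because overexpressing NP and L largely hides the interference. Rely on nanoluciferase for sensitivity, confirming that the control signal clearly exceeds background from producers lacking L and falls when the supernatant is diluted. Split each supernatant between untransfected and supplemented targets, and within each set divide the signal with the defective genome by the signal without it. Masking should give a ratio below one in untransfected cells and near one in supplemented cells.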